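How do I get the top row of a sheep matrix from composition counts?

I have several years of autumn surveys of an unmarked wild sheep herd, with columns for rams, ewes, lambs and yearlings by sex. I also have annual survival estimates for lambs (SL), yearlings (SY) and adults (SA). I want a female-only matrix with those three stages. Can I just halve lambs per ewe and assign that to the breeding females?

Best answer: That will probably underestimate recruitment. Even with yearling columns on the form, observers record some yearlings of both sexes as ewes, and the share changes between surveys. Your ratio is therefore diluted by an unknown amount, potentially costing a few percentage points of annual growth.

Use a total that those mistakes cannot alter:

R = lambs / (ewes + all yearlings, whether female, male or unsexed).

Then rebuild that total in your model. With A adult and Y yearling females at the same census, female lambs = 0.5 × R × (A + 2Y). The second Y stands for the males your matrix leaves out.

Using next autumn's R, your top row is:

[2 × 0.5 × R × SL, 0.5 × R × SY, 0.5 × R × SA]

The doubled entry belongs to lambs because they will be yearlings by then. It is bookkeeping and does not mean they breed.

This assumes surveys encounter both yearling sexes equally. If independent data disagree, replace 2 with one plus the yearling males per yearling female.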